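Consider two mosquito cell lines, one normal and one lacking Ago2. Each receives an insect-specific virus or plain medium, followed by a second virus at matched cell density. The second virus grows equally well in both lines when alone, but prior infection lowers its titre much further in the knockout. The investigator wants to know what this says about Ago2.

Only one group combines the first virus with a disabled antiviral defence, so that group may be uniquely damaged.

Let T be the challenge-only titre. Pre-infection leaves a fraction h of the culture's productive capacity, and true exclusion permits a fraction e of the remaining yield. The pre-infected titre is T × h × e. Therefore:

log10(challenge-only titre / pre-infected titre) = −log10(e) − log10(h).

T cancels, so agreement between controls says nothing about h. Matching densities does not fix h either, since cells can deteriorate afterwards. Even if the knockout abolishes exclusion, making e equal to 1, a small h produces strong suppression. These titres cannot show that Ago2 is dispensable.

We therefore need separate evidence about health. Follow both lines with the first virus alone through harvest, using microscopy and MTT, and report 100 × infected signal / mock signal for each. Do not substitute this for h, because yield need not scale with metabolism. Compare exclusion only if both lines stay comparably healthy. Otherwise, Ago2's role remains unresolved.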